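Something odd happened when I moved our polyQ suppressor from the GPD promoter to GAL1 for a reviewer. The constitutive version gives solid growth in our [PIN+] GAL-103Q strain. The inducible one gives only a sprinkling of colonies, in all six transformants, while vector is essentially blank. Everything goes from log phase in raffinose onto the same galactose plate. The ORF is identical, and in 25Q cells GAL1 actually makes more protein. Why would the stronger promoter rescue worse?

My best bet is that your suppressor needs a head start. Under GPD it has many generations to act before 103Q appears. Under GAL1 both proteins arrive together and 103Q aggregates within hours, so only a few cells are rescued in time. Colonies in all six transformants against a blank vector still support suppression.

For the reviewer, shift part of each raffinose culture, including vector, into selective 2% galactose overnight, equalise densities and spot beside the uninduced set. This can give even growth while vector stays inhibited, probably because cells gradually lose [PIN+] seeds and the protected ones grow out.

To tell curing from protection of cells that keep the prion:

- Check Rnq1-GFP foci or Rnq1 sedimentation in GPD transformants that have never seen galactose, plus several GAL1 survivors. Compare with the parent and a control cured by three passages on 3 to 5 mM guanidine hydrochloride. Soluble Rnq1 indicates curing.
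- Drop the suppressor plasmid from the same cells and respot, confirming that 103Q is still expressed. Direct protection leaves with the plasmid, whereas cured cells stay resistant.

For a quick preview, if 103Q is fluorescently tagged, induce for six hours and look for uniformly diffuse signal.

If preinduction fails, try a tetracycline-regulated or CUP1 version, induced four to six hours before galactose, or longer if needed. Also check growth of your GAL1 25Q cells on galactose. If they are sick, overdose is the problem and the weaker GALS promoter should help.

If the prion is gone, describe the rescue as suppression through prion curing, which you can document with an induction time course against vector in cells lacking 103Q.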